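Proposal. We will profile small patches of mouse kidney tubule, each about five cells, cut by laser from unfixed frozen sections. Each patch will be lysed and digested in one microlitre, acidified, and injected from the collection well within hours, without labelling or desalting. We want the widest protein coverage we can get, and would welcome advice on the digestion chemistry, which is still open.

Review. Crosslinking by fixative is the usual concern with sections, but yours are unfixed.

What catches my attention is that everything added to the well goes into the instrument. That favours a stripped-down recipe, and the steps discarded may include one that keeps the analyte in a known chemical state. Molecules with a reactive group then end up at unexpected masses, and a whole class can go unreported.

In your wells, the tempting omission is reduction together with alkylation. Cysteines would probably remain bridged or become oxidised. You would lose their peptides, and a scarce protein whose detection depends on them could be scored as absent.

The two steps can be separated. Alkylation prevents reduced thiols from rejoining, but acid also suppresses that, and your samples stay acidic after digestion. I suggest including dithiothreitol (DTT) in the mix and leaving out only the alkylation. In single human cells this can add somewhat under a tenth to the protein count. Reports are mixed, however, and the gain in tissue needs testing.

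Start with fresh 100 mM TEAB at pH 8.5, 1 mM DTT, 0.01% dodecyl maltoside, 3 ng/µL trypsin and 1.5 ng/µL Lys-C. Digest for two hours at 50 °C without evaporation, immediately add 3 µL of 0.5% TFA, and chill. Search with unmodified cysteine. Run equal-area patches without DTT alongside, and adopt it if cysteine peptides rise at no cost to overall coverage.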